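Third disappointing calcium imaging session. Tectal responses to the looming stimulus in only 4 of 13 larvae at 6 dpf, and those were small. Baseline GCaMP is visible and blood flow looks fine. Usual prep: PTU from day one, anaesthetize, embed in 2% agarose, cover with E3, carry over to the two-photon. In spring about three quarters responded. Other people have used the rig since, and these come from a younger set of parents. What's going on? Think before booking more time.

My best bet is leftover tricaine, which suppresses neural activity while sparing baseline fluorescence and blood flow. My prep has no washout, and I may be quicker now than in spring. I'll rinse, use tricaine-free agarose, change the E3 twice and wait an hour.

Next is an altered rig. I'll check screen position, brightness, filters and trigger timing, and compare laser power with spring. PTU or the new parents could impair vision, but are less likely.

Before booking, I'll test looming escapes in free-swimming siblings. If they fail, I'll compare both parental stocks with and without PTU.

If they escape, I'll book one short slot and image four larvae immediately and an hour after washout. Recovery implicates tricaine, while spontaneous activity without looming responses points to the stimulus.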